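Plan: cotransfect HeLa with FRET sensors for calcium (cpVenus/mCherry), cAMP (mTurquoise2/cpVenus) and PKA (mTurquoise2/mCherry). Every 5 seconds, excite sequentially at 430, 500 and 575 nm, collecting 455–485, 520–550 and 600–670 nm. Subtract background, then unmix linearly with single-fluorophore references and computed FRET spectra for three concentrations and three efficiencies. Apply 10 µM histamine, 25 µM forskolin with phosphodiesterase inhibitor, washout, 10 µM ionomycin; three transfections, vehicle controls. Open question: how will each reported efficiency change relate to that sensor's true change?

I first wonder whether shared fluorophores make one sensor's response appear in another. There are six informative excitation–emission combinations for six unknowns. Each donor–acceptor pair gives a distinct sensitised signal, and the three fluorophore totals determine the three concentrations. The system is therefore solvable, and with accurate references, overlap mainly adds noise.

Next I picture the cell. Histamine triggers calcium spikes, forskolin raises cAMP and activates PKA, and washout may leave some phosphorylation behind. Joint responses can thus be real. Ionomycin then imposes sustained calcium loading, which can acidify the cytosol and dim cpVenus, invalidating its reference slightly. With a pKa near 6, a fall from pH 7.2 to 6.9 would cost roughly 5% of its brightness. That could mimic a small response, but is unlikely to obscure a strong one, and it comes after the other measurements.

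I expect each reported change to track its own sensor's true change in direction and approximate size, with little cross-talk. These are apparent efficiencies, so incomplete acceptor maturation will scale them down somewhat, and five-second sampling may clip calcium peaks. I would check small cAMP or PKA shifts during ionomycin against single-sensor cells before interpreting them.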